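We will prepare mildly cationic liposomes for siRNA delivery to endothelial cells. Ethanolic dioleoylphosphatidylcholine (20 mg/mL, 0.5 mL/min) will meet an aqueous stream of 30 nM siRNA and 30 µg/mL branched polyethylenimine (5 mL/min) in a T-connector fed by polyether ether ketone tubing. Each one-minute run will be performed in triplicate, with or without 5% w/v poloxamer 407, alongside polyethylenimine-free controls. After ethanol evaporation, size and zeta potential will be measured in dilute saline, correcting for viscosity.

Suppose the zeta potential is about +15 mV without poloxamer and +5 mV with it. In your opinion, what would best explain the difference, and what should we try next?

The most natural explanation is that poloxamer screens the surface charge. Its hydrophobic block associates with the bilayer, while its neutral poly(ethylene oxide) chains extend into the water and move the slipping plane outward. The measured potential then falls even if the same amount of polyethylenimine is present. Viscosity has already been corrected for, and a drop from +15 to +5 mV is reasonable for such a coating.

Could polyethylenimine instead be lost to the tubing and connector? Each run delivers 150 µg. Assuming roughly 10 cm² of wetted surface and an adsorbed layer of roughly 0.1 µg/cm², the walls would take about 1 µg, which is under 1% of the supply. Even ten times that would be minor. Both formulations also pass through the same hardware, and poloxamer would be more likely to reduce adsorption than to increase it. The +15 mV result itself indicates that ample polymer reaches the particles.

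Tubing loss therefore cannot reasonably explain the difference, and the mixer can stay as it is. Next, try 0, 0.5, 1, 2.5 and 5% poloxamer at fixed polyethylenimine, measuring size, polydispersity and zeta potential in the same saline. Take the lowest concentration that gives stable particles into endothelial knockdown and viability tests, alongside the 5% recipe. Shielding by poloxamer is the best explanation, and using less should recover some of the positive potential.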